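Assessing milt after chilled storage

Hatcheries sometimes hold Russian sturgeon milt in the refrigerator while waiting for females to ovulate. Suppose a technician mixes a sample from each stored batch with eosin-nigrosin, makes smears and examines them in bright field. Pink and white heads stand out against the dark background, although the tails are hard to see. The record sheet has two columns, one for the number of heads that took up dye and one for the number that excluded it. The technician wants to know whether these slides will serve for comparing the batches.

Keep the eosin-nigrosin slides and score them as usual. Divide the number of white heads by the total counted and multiply by 100 to obtain the percentage with intact membranes.

Stain choice becomes a problem in this species when shape or size is being assessed. Plain eosin and Diff-Quik can swell the heads while showing tails poorly, so Spermac is preferred for measuring both. Here the sheet records only dye uptake. That reading requires neither true head dimensions nor a visible tail tip, and there is no reason to change stains.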